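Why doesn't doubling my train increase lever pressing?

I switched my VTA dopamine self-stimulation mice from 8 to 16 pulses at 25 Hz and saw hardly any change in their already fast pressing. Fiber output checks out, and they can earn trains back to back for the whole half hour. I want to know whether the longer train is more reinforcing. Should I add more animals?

Accepted answer: Extra mice won't help if both trains already drive pressing as fast as paws allow. Instead, leave presses unrewarded for one second after each train finishes, and compare press counts once they stabilize. Sixteen pulses should bridge that interruption better than eight.

Treat one second as a first guess and bracket it, because experience across labs is mixed. Mice can fade with three-second waits, while rats can continue through twenty. A requirement of 5–10 presses is also worth piloting, though its support involves rats and frequency rather than duration, and demanding more can shut responding down.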